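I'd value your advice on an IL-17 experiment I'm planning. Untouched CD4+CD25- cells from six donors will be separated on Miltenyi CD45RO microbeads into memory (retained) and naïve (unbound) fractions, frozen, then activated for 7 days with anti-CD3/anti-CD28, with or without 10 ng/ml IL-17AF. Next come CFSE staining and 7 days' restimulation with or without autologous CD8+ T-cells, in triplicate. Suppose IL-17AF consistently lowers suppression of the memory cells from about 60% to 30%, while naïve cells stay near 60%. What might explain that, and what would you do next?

Your two fractions differ in handling as well as biology, since only the memory cells carry beads. However, these microbeads are tiny and biodegradable, and suppression is measured after thawing and two weeks of culture. Both memory arms also carry them, and untreated memory and naïve cells are suppressed equally. The beads would have to specifically confer IL-17 responsiveness, which is unlikely.

I would look at proliferation without CD8 cells, because a stronger response can lower percentage suppression. Halving it would probably take a conspicuous change in growth or saturation of the CFSE readout, which your existing wells will reveal.

The likeliest explanation is that IL-17AF makes memory CD4 cells more resistant to CD8-mediated suppression. They may express more IL-17RA/RC, or respond by producing cytokines such as IL-6 that promote resistance. Provided IL-17AF is washed out before coculture, a direct effect on the CD8 cells is improbable.

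Next, I'd titrate the CD8:CD4 ratio, measure both receptor chains in each subset during activation, and block IL-17RA during the first week. Then test whether neutralizing IL-6 or IL-1β, or inhibiting STAT3, restores suppression, and sort central and effector memory cells to locate the responsive population.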